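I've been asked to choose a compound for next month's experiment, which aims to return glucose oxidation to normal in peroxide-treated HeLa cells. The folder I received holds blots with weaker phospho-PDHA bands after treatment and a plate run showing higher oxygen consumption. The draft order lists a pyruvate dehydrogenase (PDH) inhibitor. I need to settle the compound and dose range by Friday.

These readouts arise at some distance from PDH catalysis. The band reflects the balance of kinases and phosphatases acting on PDHA, while oxygen consumption sums all fuels, including glutamine, whose use peroxide can increase. Neither reveals reversible oxidation of three cysteines on DLAT, the E2 subunit, which can outweigh dephosphorylation. My cells most likely have too little PDH activity already, and an inhibitor would push them further from normal.

Before ordering, I'll treat equally dense plates with vehicle or peroxide, each alone, with dichloroacetate, or with Trolox. I'll isolate mitochondria with phosphatase inhibitors and measure activity per milligram of protein. I must read the buffer recipes first, since a reductant could remove the very defect I'm looking for.

If the deficit survives kinase inhibition by dichloroacetate but responds to the antioxidant Trolox, I'll pursue Trolox. I'll choose its dose by activity, because it can lower phosphorylation too. I'll also rerun the oxygen plate with and without glutaminase blockade.

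Not every lab sees this inhibition, so the purchase waits for my pilot.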